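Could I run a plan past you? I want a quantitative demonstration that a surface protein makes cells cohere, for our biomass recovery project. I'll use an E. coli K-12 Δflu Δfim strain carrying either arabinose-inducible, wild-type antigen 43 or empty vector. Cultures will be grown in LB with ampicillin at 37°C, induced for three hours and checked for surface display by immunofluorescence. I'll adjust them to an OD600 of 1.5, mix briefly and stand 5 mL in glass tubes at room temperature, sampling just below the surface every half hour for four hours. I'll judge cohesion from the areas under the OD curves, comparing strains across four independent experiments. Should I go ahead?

Falling OD near the surface reports cohesion only if clumps settle much faster than single cells. That should hold here, because individual E. coli sink at very roughly a millimetre an hour or less, whereas antigen 43 aggregates can clear the upper liquid within hours. An OD600 of 1.5 provides frequent collisions, and matching it across strains makes the curve areas comparable. Brief mixing may break up existing clumps, but antigen 43 binding is reversible, so they should form again on standing.

Other surface structures could obscure the difference. Native antigen 43 is phase variable and could make the control aggregate, while type 1 fimbriae can hold cells too far apart for it to bind. Your two deletions remove both problems. Swimming can oppose aggregation, but it would tend to weaken the contrast and is unlikely to overcome induced expression in a dense suspension.

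Arabinose induction can be uneven, and some K-12 strains consume the inducer, but your immunofluorescence check will show whether the protein is displayed when the assay starts. It would also expose extensive plasmid loss after ampicillin breakdown. Growth during settling should be modest in dense, unshaken cultures at room temperature, so a difference in growth is unlikely to mimic substantial clearing. Lysis from overexpression could lower OD, but three hours of producing a native protein makes that an unlikely explanation, particularly when aggregation leaves visible flocs and sediment. Attachment to the glass should remove only a small share of the billions of cells in each tube.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, and that a smaller area under the curve for the antigen 43 strain would demonstrate cohesion in a form directly relevant to biomass recovery.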